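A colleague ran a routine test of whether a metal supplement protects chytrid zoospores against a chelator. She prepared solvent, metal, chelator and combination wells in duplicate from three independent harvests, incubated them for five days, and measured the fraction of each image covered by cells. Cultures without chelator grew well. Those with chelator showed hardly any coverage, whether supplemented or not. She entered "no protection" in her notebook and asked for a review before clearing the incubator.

The controls are sound, but the entry should read "no detectable growth benefit during exposure." Coverage cannot separate a killed spore from one that is alive and stalled, so a real survival benefit could be invisible here.

She should keep the existing images as her first time point and exchange the liquid in all wells for medium lacking both additives. After confirming that the spores stayed behind, and gently spinning down and returning any loose ones, she should incubate for about four more days. Then she should repeat the imaging with unchanged settings, checking for developing sporangia.

The quantity to report on both dates is coverage with the combination minus coverage with chelator alone. Identical handling of those groups is essential, because spores may resume growth unaided once the chelator is gone.

A gap that opens only after the exchange shows preserved capacity to recover. Matching regrowth calls for more chelator, and no regrowth calls for milder exposure. Any benefit may be partial or absent in her species, and could simply reflect metal binding the chelator.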